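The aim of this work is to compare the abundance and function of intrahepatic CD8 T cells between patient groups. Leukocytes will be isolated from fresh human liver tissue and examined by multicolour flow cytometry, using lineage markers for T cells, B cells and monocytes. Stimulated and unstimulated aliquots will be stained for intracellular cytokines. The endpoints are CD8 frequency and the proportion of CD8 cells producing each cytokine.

CD14 will be recorded on a dedicated detector and never used for exclusion. Hepatic CD8 T cells can display CD14, probably of myeloid origin, and these cells respond particularly strongly, so a dump would depress both endpoints by a donor-dependent amount.

Endpoints will include all live, strictly single CD3-positive, CD8-positive lymphocytes. A fluorescence-minus-one control will then define the CD14-positive and CD14-negative subsets, which will be reported alongside the total. Because prevalence is inconsistent between laboratories and could be low in our cohort, analysts must establish it in an uncultured aliquot from every participant.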